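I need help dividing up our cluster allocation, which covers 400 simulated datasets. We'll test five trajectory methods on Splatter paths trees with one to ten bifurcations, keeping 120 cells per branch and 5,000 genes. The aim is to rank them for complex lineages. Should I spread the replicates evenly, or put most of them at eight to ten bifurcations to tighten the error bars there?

The usual concern, that bigger trees get sampled more sparsely, is covered by your fixed 120 cells per branch.

However, you'd be investing in the most elaborate synthetic cases before knowing whether they embody their stated truth. Where a construction flaw grows along with the intended challenge, replication just measures their combined effect more precisely.

For you, the flaw is accidental contact between distant branches. Loading the top levels would make the methods that are sensitive to such contact look convincingly bad at complexity, and would use up the budget needed to find out otherwise.

In Splatter's paths mode, non-adjacent segments lie close together increasingly often as bifurcations accumulate, and methods pay very different prices for it. Start with, say, five trees per level. In each, calculate what fraction of nearest-neighbour edges connect branches without a common branchpoint, treating this as an unvalidated guide, and inspect embeddings coloured by true branch. Choose your cutoff from those results. Divide the remaining 350 datasets between the well-separated Splatter levels and a differently built simulator such as PROSSTT, screening its trees too and keeping 120 cells per branch.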